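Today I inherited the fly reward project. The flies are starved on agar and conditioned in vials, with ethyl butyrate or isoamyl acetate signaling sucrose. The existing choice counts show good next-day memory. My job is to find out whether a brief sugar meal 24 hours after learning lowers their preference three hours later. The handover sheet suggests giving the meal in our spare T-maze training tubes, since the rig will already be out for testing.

Those spare maze tubes are what catch my eye. Sucrose given there is unlikely to weaken the memory, so I could spend weeks collecting a misleading negative. I need agar vials like the ones the flies starve in.

Does training in vials mean I should give the meal somewhere different? It doesn't, because vial exposure works for vial-trained flies too. Matching or changing the training context isn't what decides it.

I'll line fresh housing vials with dried sucrose paper and prepare plain-paper partners, well away from the odor bottles. An unfamiliar smell during the meal could protect the memory. At 24 hours, both groups get five minutes in parallel, then sugar-free agar until the 27-hour test. I want at least ten reciprocal pairs each, with controls that still remember. To address fullness, I'll include an ordinary-food meal and sucrose three hours before training, neither of which should lower preference.

Only one lab's evidence supports this, and nobody knows what makes the vial effective. I'll test any substitute container beside it and describe a drop as weaker memory expression.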